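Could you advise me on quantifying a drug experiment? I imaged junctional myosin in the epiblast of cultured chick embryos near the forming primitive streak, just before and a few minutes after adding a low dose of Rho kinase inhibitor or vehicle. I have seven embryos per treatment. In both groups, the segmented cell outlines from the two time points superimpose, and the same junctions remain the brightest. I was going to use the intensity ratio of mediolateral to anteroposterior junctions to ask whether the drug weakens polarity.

Go ahead with your ratio. Such ratios become hard to interpret when tissue deformation swings bright junctions towards or away from the reference axis, because the value then shifts even if every junction keeps its myosin. Your outlines superimpose and the same junctions stay brightest, so rotation cannot explain a change.

Subtract the background and assign junctions to your usual two angle classes, keeping those assignments for both images. Divide mean mediolateral intensity by mean anteroposterior intensity for each embryo at each time. Then calculate each embryo's change and compare the seven drug values with the seven vehicle values, giving a confidence interval. The vehicle group accounts for handling and repeated imaging.

Show the two class means as well, since a proportional loss from all junctions would leave the ratio unchanged. If the ratio falls further with the inhibitor, you can conclude that polarity has weakened.

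Findings on how deformation affects myosin are inconsistent between groups, so repeat the outline overlay if you later try longer incubations.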